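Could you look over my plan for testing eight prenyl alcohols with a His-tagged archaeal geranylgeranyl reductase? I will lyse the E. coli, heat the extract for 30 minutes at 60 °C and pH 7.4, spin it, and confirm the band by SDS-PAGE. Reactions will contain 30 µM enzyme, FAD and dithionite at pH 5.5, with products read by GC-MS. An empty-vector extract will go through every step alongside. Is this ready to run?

Most reviewers would ask whether surviving host enzymes could make false products, but your empty-vector extract will reveal those.

What concerns me is that your only inspection of the protein comes before its last change of surroundings. Such a check cannot see anything that the change itself causes. A protein can come through heating in solution and then aggregate at another pH, possibly because it is slightly damaged, or because remaining cell components pull it down.

Here the gel samples a neutral extract, while the alcohols meet the enzyme in acid. The error would run towards false negatives: with far less than 30 µM left dissolved, acceptable substrates could look just like your empty-vector control.

So change the preparation first. On the limited evidence available, this reductase largely precipitates at pH 5.5 when enriched by heat, and tolerates that pH when purified by affinity. Put unheated, clarified lysate on cobalt or nickel resin and wash with neutral buffer. Elute with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, and bring the pH down only when mixing reactions. Before using the batch, keep an aliquot at 30 µM, pH 5.5 and 37 °C for 80 minutes. Centrifuge it, run both fractions on a gel, and confirm that a known substrate turns over.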